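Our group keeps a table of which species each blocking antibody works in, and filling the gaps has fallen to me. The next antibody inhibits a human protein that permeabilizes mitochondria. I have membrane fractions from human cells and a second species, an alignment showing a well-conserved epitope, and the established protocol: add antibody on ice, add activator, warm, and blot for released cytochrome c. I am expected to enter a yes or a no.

A yes from this protocol would be believable, but a no would be ambiguous. The second species' protein might bind too slowly in the cold, then be irreversibly activated while still free. The alignment cannot reassure me, since something outside the epitope, such as a loop that must move, could limit the rate.

So I need an extra arm in which antibody and membranes meet at assay temperature before the activator is added. I'll start both species at 0.1 mg/mL for 30 minutes at 30 °C, beside the usual tubes on ice. Native gel shifts will tell me what has bound by then. Warm controls lacking activator, with and without antibody, will tell me whether the membranes tolerate the wait.

If binding and inhibition improve together but remain incomplete, I'll allow more time until binding levels off, and then use more antibody. I shouldn't assume a rescue, because the precedent is slim and the epitope could really be different. The table also needs a column for pre-incubation conditions, with any negatives tested only on ice marked inconclusive.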